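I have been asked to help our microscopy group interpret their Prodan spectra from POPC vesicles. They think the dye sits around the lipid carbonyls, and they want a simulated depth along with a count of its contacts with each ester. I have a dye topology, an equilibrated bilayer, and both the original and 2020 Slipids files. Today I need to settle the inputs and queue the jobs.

Normally I would take the 2020 release for its better headgroup and glycerol order, but it levels the two esters and roughly quadruples the sn-1 order error. Area per lipid would never warn me. I'll therefore run dye-free bilayers with both versions, compare upper-chain C–H order with NMR, and flag sn-1 C2 or C3 hydrogen pairs differing by over 0.02. I also want the sn-1 ester deeper than sn-2, beyond block-averaged uncertainty. I expect to keep the original. Effects on solutes are untested, so I'll repeat the key contact counts with both.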